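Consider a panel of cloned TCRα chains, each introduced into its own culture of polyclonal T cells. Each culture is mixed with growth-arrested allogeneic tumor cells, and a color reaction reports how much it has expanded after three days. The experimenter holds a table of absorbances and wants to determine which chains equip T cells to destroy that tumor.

A high absorbance requires both recognition and enough stimulation to drive expansion. Killing can occur without that expansion, so a low reading cannot exclude a killer. Selecting on this table may sacrifice about half of them.

It follows that we need another stimulator bearing the same MHC. Splenocytes from a strain sharing the tumor's haplotype serve this purpose, perhaps through better costimulation or broader peptide display, though neither explanation is proven. They lack tumor-specific antigens unless supplied with them, so the tumor assay must stay.

The stimulators must not divide. Expose splenocytes to 25 µg/mL mitomycin C for 45 minutes at 37°C and wash three times. Expose tumor cells to 50 µg/mL for 60 minutes and wash. Put 100,000 responders with 300,000 splenocytes in round-bottom wells, or with 50,000 tumor cells in flat-bottom wells. Culture triplicates in 200 µL for 72 hours, read with a tetrazolium assay, and repeat independently.

Some signal arises without allorecognition, so include responder-strain splenocytes, syngeneic tumor and responders alone. Some comes from endogenous receptors, so include untransduced and vector-only cells. In each assay, require the allogeneic response to exceed the chain's backgrounds and those control cells' allogeneic responses significantly, using ANOVA with Tukey's correction.

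Since either assay can miss a killer, advance the union of their hits.

Since splenocytes may present antigens absent from the tumor, killing must settle the matter. Culture candidates with untreated fluorescent tumor cells at 2:1 for 24 hours, add propidium iodide, and divide dead fluorescent targets by all fluorescent targets. Retain chains that significantly outperform control T cells while sparing syngeneic tumor.

The estimated loss has little evidence behind it and may shrink with costimulatory tumors or more sensitive readouts. To find yours, tabulate both assays against killing and count the killers detected only by splenocytes. Test some chains that failed both, or all if the panel is small.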